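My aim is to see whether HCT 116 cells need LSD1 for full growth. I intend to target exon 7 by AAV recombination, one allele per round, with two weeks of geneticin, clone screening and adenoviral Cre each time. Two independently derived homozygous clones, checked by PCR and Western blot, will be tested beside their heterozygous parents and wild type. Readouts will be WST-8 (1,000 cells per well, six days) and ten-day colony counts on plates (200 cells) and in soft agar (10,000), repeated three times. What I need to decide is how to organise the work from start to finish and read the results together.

If both null clones grow less than their heterozygous parents and wild type, the obvious reading is that LSD1 is needed for full growth. The order of work is to target one allele, remove the cassette with Cre, verify and bank the heterozygotes, then repeat for the second allele. After PCR and Western confirmation, assay all lines together at similar passage, without geneticin.

Selection, Cre exposure or cloning could produce a slow line regardless of genotype. However, the heterozygotes have already been through that process once, and two independent nulls are unlikely to acquire the same defect by chance. WST-8 reflects metabolism and may plateau by day six, so compare its rising phase and read it alongside the colony counts.

Report each clone separately across the three repeats. Fewer colonies on plates indicate reduced clonogenic growth, while a loss confined to agar points to anchorage-independent growth. The design supports the straightforward reading: a consistent deficit in both nulls means that HCT 116 cells survive without LSD1 but need it for full growth.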